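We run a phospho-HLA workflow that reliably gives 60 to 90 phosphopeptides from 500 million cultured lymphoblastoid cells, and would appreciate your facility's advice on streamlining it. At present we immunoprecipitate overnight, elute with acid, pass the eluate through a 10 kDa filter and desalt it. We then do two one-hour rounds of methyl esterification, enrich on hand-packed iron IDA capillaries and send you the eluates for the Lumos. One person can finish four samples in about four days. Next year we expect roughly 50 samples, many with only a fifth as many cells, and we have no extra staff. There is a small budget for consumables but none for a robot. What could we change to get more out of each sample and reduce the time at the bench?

The biggest gain should come from dropping esterification and replacing the IDA capillaries with Fe-NTA tips or magnetic beads. NTA is usually selective enough without methylation, which costs you time and material.

1. Immunoprecipitate 8 to 12 samples in parallel in a filter plate. Three hours at 4 °C is usually enough.
2. Skip the 10 kDa filter. Load the acid eluate onto C18 and elute with 28 to 30% acetonitrile in 0.1% TFA, leaving most protein behind. A hydrophilic interaction (HILIC) tip may keep more hydrophilic peptides and carries over less detergent, but compare phosphopeptide recovery first.
3. Adjust to 80% acetonitrile and 0.1% TFA, and enrich on a few microlitres of Fe-NTA. Keep the flow-through for the ordinary immunopeptidome.
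4. Wash three times in loading solvent, elute with 1% ammonia directly into formic acid, and dry in low-bind tubes.
5. Let us inject each small sample in one run, using longer fill times and HCD, with EThcD where site localisation matters.

A batch should take about two days. Before switching, compare both workflows on split lysate at 100 million cell equivalents, spiking in heavy phosphopeptides to measure recovery. Keep phosphatase inhibitors in the lysis buffer, and remove methyl esters from the search for unesterified samples.

Expect fewer than 60 to 90 identifications from the smaller samples even so. If acidic peptides dominate, try fewer beads and 0.5% TFA first. If you still need esterification, use two 15-minute rounds in anhydrous 3 M methanolic HCl. Conversion is nearly complete by then, and longer reactions add side products. For known targets, PRM will give better sensitivity.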